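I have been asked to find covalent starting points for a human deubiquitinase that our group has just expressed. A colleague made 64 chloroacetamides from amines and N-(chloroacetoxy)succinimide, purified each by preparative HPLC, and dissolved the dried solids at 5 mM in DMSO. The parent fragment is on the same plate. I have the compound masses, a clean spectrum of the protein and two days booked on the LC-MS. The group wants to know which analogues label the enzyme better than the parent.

My first thought is about what will reach the protein along with each compound. When this chemistry is screened crude, leftover ester can acylate the protein, so people quench it with hydroxylamine. That carries into the assay and can wipe out the intact signal of some proteins, even when a close homologue copes. With a new enzyme and crude mixtures, I would test tolerance before committing the plate.

These compounds went through preparative HPLC, though. The ester has been removed, there is nothing to quench, and no hydroxylamine will enter the assay. A tolerance test and reaction blanks would tell me about reagents that are absent. I can run the ordinary screen.

1. I will prepare the enzyme at 1 µM in 25 mM HEPES pH 7.5 and 50 mM NaCl.
2. I will dilute each stock a hundredfold into it, giving 50 µM compound and 1% DMSO. The parent gets the same treatment, and DMSO-only wells provide the unmodified reference.
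3. After 24 hours at 4 °C, I will acquire and deconvolute the spectra, checking that each shift equals the compound's mass minus HCl.
4. I will calculate percentage labelling as 100 times the single-adduct intensity divided by the summed intensity of all forms of the protein.
5. I will drop anything that adds more than once, then rank the remaining compounds that beat the parent.
6. I will repeat the best ones and propose competitive profiling in lysate, since stronger labelling might only reflect greater reactivity or lipophilicity.

The whole plate can go into incubation the day before my instrument booking.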